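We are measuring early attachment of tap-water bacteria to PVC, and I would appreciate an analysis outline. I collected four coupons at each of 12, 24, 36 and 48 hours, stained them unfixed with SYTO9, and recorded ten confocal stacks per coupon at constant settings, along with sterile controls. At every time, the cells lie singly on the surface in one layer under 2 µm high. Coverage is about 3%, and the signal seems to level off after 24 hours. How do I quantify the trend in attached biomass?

Most people would threshold the stacks and plot biovolume against time, and that is the right approach here. It becomes misleading when cells form clusters whose interiors stay dark, allowing biomass to grow without adding fluorescent voxels. Your cells lie singly in one layer, each directly exposed to the dye, so there are no cluster interiors to miss. You can work with the images you have.

1. Confirm that each stack spans the attached cells and has the correct voxel dimensions. Exclude fields only for recorded technical faults, such as bubbles or drift.
2. Use the sterile controls to establish the background from the PVC. Choose a threshold that separates cells from it, and apply the same rule throughout. Overlay a few masks from each time on the raw images to confirm that they follow the cells. This step deserves the most care, because a small shift in the boundary noticeably changes the volume of such small objects.
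3. Calculate biovolume per area as foreground voxels × voxel volume ÷ imaged area, giving µm³ per µm². Keep fields that contain no cells, and enter them as zeros.
4. Average the ten fields to obtain one value for each coupon. The coupon is your replicate, so you have four observations per time.
5. Plot all coupon values against time, with means and confidence intervals. Estimate the difference between 24 and 48 hours, with its own interval.
6. Decide what size of increase would matter for your question. If the interval excludes an increase that large, report that attached biovolume leveled off over this period. If the interval is wide, say that the trend is unresolved.

In the write-up, give the staining conditions, voxel size and threshold rule. Optical blur enlarges single bacteria, particularly along the vertical axis, so these volumes are best used for comparisons within your series. Limit the conclusion to the first 48 hours of attachment.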